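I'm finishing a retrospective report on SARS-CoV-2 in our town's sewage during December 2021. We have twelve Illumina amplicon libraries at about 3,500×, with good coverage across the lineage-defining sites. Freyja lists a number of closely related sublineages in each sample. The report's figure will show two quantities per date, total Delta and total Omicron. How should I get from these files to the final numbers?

A quick reading of the output could get the individual sublineage shares wrong, but your figure does not use them. Such errors arise because circulating genomes differ from their lineage's single barcode and may share a neighbor's mutations, moving abundance between close relatives. Separating a parent from its child would justify fitting individual genomes from a full tree.

You are reporting Delta and Omicron, which differ at dozens of sites. Abundance swapped between two Delta sublineages still ends up in the Delta total, so the ordinary barcode analysis suits your question.

1. Confirm that primers were trimmed, negative controls are clean and the barcode file covers that period.
2. Keep your Freyja fits. Sum B.1.617.2 and its AY descendants as Delta, and B.1.1.529 and its BA descendants as Omicron, or use Freyja's summarized output.
3. Bootstrap each sample, summing within each replicate to obtain intervals for read sampling uncertainty.
4. Plot both totals by date, and note any remainder in the caption.

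You can then finish the report with those estimates.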